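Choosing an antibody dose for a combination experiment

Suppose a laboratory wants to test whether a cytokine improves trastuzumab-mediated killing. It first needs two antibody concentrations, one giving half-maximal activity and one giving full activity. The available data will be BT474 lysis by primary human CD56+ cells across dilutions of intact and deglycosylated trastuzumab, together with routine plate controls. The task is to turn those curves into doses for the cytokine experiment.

A deglycosylated trastuzumab preparation can trigger primary CD56+ cells to kill HER2-rich targets at high concentrations. Around 1 µg/ml, lysis can reach some 40% of the parent's maximum when both figures include natural killing. Subtracting such a curve lowers the top of the parent's response and can bend it downward. Doses chosen from that distorted curve may be wrong, so the baseline must come from wells without antibody.

First, rest isolated CD56+ cells from about three donors for 18 hours. Combine them with targets at five to one for 2.5–3 hours, titrating both antibodies within each donor. Duplicate tenfold dilutions spanning 0.0001 to 1,000 ng/ml are serviceable, though not proven optimal. Include effectors plus targets without antibody, and antibody-treated targets without effectors.

Second, correct each curve with its own donor's baseline:

Net lysis at a dose = lysis at that dose − lysis of targets with effectors alone.

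Third, fit the parent's net curve. Its EC50 supplies the half-maximal dose, and a concentration on its plateau supplies the full-activity dose. If the deglycosylated curve lacks a plateau, summarize it by top-dose lysis, since its EC50 cannot be estimated reliably.

Fourth, examine the deglycosylated lot over the range containing the selected doses. Effector-dependent lysis above baseline by more than replicate scatter means that it is active. This does not reveal the mechanism. Numerous weak Fc-receptor contacts and traces of glycosylated antibody both remain candidates. The effect is known for one preparation with BT474 and cryopreserved healthy-donor cells, and other lots must be judged individually.

Finally, carry the two doses into the combination experiment, with separate no-antibody wells for each cytokine condition. Retain the deglycosylated lot as a negative control only where it matches the corresponding baseline in every donor while the parent kills. Elsewhere, validate another control, such as F(ab')2 fragments.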